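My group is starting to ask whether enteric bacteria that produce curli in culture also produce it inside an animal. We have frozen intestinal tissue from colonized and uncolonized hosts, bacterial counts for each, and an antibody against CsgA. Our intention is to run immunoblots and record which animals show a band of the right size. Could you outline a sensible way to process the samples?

Give every sample three successive rounds of formic acid, freezing and lyophilization, and keep the gel wells on during blotting. The one round customary for cultures may leave tissue curli assembled and unable to migrate, so scoring the monomer alone can miss positive animals.

Start by boiling 50 mg of cryoground tissue in 500 µL of SDS sample buffer for 10 minutes, then pellet and wash it twice in water. For each round, disperse the solids in 500 µL of fresh 90% formic acid under a hood, chill at −80°C for 1 hour, and lyophilize for 24 hours in a unit built for acids. Finish by resuspending in 50 µL of sample buffer, spinning, and directly loading 20 µL without heating.

Released CsgA appears near 15–17 kDa and as a dimer. Reactivity found solely in the well, and absent from uncolonized controls, calls for additional rounds. Weigh any negatives against your bacterial counts.

Experience is limited to Salmonella in mice, so confirm in your system that signal moves from well to bands across equal aliquots treated zero, one and three times.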